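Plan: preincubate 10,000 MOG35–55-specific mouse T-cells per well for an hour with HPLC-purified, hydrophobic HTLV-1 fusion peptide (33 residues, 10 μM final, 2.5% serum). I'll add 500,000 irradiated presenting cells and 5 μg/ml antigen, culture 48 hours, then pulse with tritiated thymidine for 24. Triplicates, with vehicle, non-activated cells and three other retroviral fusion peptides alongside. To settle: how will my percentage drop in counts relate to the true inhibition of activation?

Your counts will reflect how many cells are making DNA between 48 and 72 hours, so the first alternative to consider is that the peptide kills them. Assuming 200 μl wells, you have 2 nmol of peptide, or about 10^15 molecules. Very roughly, the T-cells carry 10^13 membrane lipids, and the presenting cells raise that to several times 10^14. There is therefore enough peptide to damage membranes if much of it inserts, especially during preincubation.

However, 2.5% serum supplies roughly 10 to 15 μM albumin, plus lipoproteins, and a sequence this hydrophobic also self-associates, so the free monomer concentration should be well below 10 μM. Isolated fusion peptides generally disrupt bare liposomes much more readily than living cells in serum, and purification removes most synthesis contaminants. To account for a halving of counts, killing would need to remove about half the responders, which I think unlikely at this dose. Your other fusion peptides help here, because any that leave counts intact argue against generic hydrophobic toxicity. They cannot exclude a sequence-specific effect, so a viability stain on treated T-cells is a reasonable confirmation.

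The other possibility is that the controls hit a ceiling and compress the difference. Ten thousand cells dividing two or three times give only 40,000 to 80,000, which should not exhaust the medium, and the irradiated cells contribute little DNA synthesis. A typical 1 μCi pulse supplies 2.2 million disintegrations per minute, against incorporation of perhaps 100,000, so the label should not run out either.

I expect your percentage drop to be a fair, approximate measure of inhibition of antigen-driven activation, as read through proliferation. Calculate it as 100 × (vehicle − peptide)/(vehicle − non-activated). It combines fewer cells responding with fewer divisions per responder, so report it as inhibition of the proliferative response rather than the percentage of cells blocked.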